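Watch a substance P blocker fail to quiet the nerves of a briefly inflated mouse colon, and you might call it inactive. Yet it reduces firing during long, high-pressure inflation. The short stimulus probably releases too little of the peptide to give the drug anything to block.

Likewise, cells depleted of the export protein SEC23A ship small amounts of cargo almost normally, probably because a related protein copes. Give them plenty and they fall behind. In both cases, an undemanding test conceals a real contribution.

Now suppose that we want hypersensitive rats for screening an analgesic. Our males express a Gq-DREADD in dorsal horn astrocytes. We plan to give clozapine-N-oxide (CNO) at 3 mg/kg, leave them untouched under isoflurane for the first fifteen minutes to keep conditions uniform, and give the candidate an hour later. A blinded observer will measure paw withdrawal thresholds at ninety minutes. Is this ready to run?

Look at what the system is experiencing when we intervene: almost nothing. A factor that needs accompanying activity can seem powerless when that activity is withheld. Our motionless rat corresponds to the briefly stretched colon or the lightly loaded cell, and what it lacks is ordinary sensory traffic. Expect thresholds near baseline, leaving even a good analgesic nothing to reverse.

There is a twist that neither example predicts. Touch and movement during the first minutes of astrocyte activation appear to set the direction of change, with nociceptive synapses strengthening when that input is present and weakening when it is absent. Being awake by testing time doesn't rescue the experiment.

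So leave out the anesthesia. Inject awake, habituated rats intraperitoneally, release them immediately, and record activity for at least fifteen minutes. Give control-vector rats CNO too, and confirm that thresholds fall in DREADD rats receiving no analgesic before you judge the candidate.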